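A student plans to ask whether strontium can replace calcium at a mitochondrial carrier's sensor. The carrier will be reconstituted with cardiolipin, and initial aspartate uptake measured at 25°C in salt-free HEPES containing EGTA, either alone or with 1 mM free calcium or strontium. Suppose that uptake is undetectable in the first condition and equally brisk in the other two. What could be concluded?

Both treatments are judged against a baseline containing nothing of their kind. Such a baseline lets a property common to the whole class masquerade as specific recognition. In flies, an enzyme overproduced in clock cells can shift daily activity, but so can unrelated proteins, possibly through the mere strain of making them.

The common property here is a double positive charge. In low-salt buffer, removing divalent cations can abolish transport in anionic liposomes, apparently by destabilising them, and calcium restores it even without a sensor. Strontium may well do likewise. The result would show that either metal supports uptake, but not that the sensor recognises either.

To answer the question, prepare the liposomes with magnesium present and hold it at about 1.5 mM free in all three conditions, adjusting the totals for EGTA binding. Then repeat all three with a construct lacking the sensor. Strontium is a candidate substitute at the sensor only if both metals still stimulate the whole carrier, and neither stimulates the shortened one.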